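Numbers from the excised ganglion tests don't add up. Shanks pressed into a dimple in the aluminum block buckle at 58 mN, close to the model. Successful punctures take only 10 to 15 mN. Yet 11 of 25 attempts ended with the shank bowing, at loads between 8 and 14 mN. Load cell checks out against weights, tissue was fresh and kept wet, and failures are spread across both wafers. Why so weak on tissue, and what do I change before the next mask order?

The tip is most likely sliding on the tissue. Your dimple pins it (effective length factor K = 0.7), whereas a wet, curved capsule lets it move sideways (approaching K = 2), cutting the buckling load about eightfold. That takes 58 mN down to roughly 7 mN, and a little friction would explain failures at 8 to 14 mN. Tips that catch early get through, unless the ganglion rolls.

1. Confirm this by pressing shanks against smooth, lubricated glass, where they should bow at around 7 mN once they slip. Film a few tissue attempts to distinguish tip skating from ganglion rolling.

2. Design for a free tip, with a buckling load two to three times your highest puncture force, provisionally 30 to 45 mN. Load scales with thickness cubed and inversely with length squared, so 1.7 times the thickness or 45% of the length gives about 35 mN. Widening helps only linearly. Your successes may be only the easy punctures, and thicker shanks need more force, so remeasure with a short, stiff shank of the intended section and recalculate before ordering.

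3. Put several lengths and sharper tips on the mask, since sharper tips catch sooner and lower puncture force. They can still slip, so keep K = 2.

4. Meanwhile, seat the ganglion in a shallow well, pin its roots and approach perpendicular to the surface.

If the shank must stay long and thin, use a guide near the tissue or a dissolvable polyethylene glycol brace that leaves only the tip exposed.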